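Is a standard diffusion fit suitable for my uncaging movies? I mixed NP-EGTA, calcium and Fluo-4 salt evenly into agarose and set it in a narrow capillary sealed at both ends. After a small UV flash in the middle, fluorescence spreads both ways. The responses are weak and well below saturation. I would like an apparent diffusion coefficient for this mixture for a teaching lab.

Yes, use the ordinary fit. Spread measurements can mislead when an attached whole-cell pipette keeps feeding fresh chelator into one end of a cell, and intact, ester-loaded cells are then preferable. Your capillary is sealed and uniformly mixed, so it has no such reservoir. Subtract the baseline, fit each axial profile with a Gaussian, and plot its variance against time. Since σ² = σ₀² + 2Dt, half the slope gives D. Use frames before the signal reaches the ends, and report the buffer composition alongside this apparent coefficient.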